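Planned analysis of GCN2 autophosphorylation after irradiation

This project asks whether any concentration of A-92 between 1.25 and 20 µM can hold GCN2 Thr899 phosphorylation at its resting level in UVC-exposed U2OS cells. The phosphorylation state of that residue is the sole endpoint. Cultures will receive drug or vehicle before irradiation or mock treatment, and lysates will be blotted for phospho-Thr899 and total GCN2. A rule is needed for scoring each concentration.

Divide phospho-Thr899 by total GCN2 and compare each dose with the mock-treated vehicle control. This band can understate inhibition when the goal is to block eIF2α phosphorylation, which may stop at a lower dose. Laboratories differ on that finding, so a project with that goal should check both sites. Here the endpoint is Thr899 itself, and a band that stays elevated means the goal has been missed. Report the lowest concentration that holds the ratio at its resting level, or report that none in the range does.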